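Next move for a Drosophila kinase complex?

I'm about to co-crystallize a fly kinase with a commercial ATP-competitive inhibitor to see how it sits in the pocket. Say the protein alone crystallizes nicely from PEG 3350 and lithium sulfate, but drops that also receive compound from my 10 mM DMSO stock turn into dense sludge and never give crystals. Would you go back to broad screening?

I'd remake the stock first, since a new screen would carry the same stock into every well. With human CK2α1 and inhibitor 108600 in PEG/ammonium sulfate, a DMSO stock gives heavy precipitate, while a Cremophor-based one gives ligand-bound crystals. Success with other pairs isn't assured, but your drops are similar enough to start there.

Dissolve dry inhibitor to 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. Keep your own reservoir, mix 1 µl of it with 1 µl of protein, and add 0.2 µl of stock for about 0.9 mM ligand. The CK2α1 crystals grow by vapor diffusion at 20 °C. Check any crystals of yours with an omit map.

Alongside, set a protein-free drop with the old stock and a protein drop with plain DMSO, at matching volumes. Compare both with a ligand-free drop immediately and tomorrow. Solid in the first suggests ligand, and extra solid in the second suggests DMSO is affecting the protein.

Spend your next tray on the new stock.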